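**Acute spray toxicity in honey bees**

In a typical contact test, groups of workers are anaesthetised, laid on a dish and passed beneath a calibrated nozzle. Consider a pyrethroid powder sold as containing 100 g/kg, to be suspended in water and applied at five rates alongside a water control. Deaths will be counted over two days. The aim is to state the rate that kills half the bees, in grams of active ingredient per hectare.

Begin by assaying three portions of the powder by validated chromatography. Trusting the printed content shifts every dose by any error it contains, and careful weighing cannot expose this. Discrepancies near a tenth appear common and a third is possible, though data are few, so each pack needs checking. Weak powder makes the substance seem safer, while strong powder overstates its toxicity. Prepare suspensions from the assay value, analyse each as loaded, and weigh sprayed discs throughout. Fit mortality to actual exposure: g/ha = measured concentration (g/L) × measured deposit (L/ha).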